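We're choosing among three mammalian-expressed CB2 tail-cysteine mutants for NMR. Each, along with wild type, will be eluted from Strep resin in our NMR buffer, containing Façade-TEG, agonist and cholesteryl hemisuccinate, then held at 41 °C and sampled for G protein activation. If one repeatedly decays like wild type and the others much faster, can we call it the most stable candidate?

You're using a quick screen to choose for a later experiment, which can mislead when the protein changes surroundings in between, because its weaknesses change too. CB2 lacking its palmitoylation site, for instance, looks fine in membranes and is fragile in detergent, while a neighbouring mutant does the opposite.

That reversal needs two environments, and you have only one. All your candidates are heated after purification, in the buffer that goes into the magnet, and none has been eliminated beforehand in membranes.

So yes, it would be the most thermostable of the three in that buffer. Take the ranking as it stands, and carry that mutant forward to your NMR pilot.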